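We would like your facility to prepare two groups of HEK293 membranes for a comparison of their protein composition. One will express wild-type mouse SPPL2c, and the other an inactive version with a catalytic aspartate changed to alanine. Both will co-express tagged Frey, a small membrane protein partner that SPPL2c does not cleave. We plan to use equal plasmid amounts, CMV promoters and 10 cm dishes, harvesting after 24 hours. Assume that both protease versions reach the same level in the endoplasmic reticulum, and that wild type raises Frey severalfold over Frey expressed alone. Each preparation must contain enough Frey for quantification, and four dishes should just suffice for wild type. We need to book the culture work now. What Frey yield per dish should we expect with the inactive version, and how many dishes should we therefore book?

Can I simply book four dishes for the mutant too? That would require inactive SPPL2c to raise Frey as well as wild type does. Matching plasmid amounts, promoters and harvest times removes the obvious differences in production, and equal protease levels in the endoplasmic reticulum rule out poor mutant expression or delivery. None of that establishes equal binding to Frey.

Does the absence of cleavage make the aspartate irrelevant? It tells me that Frey will not accumulate in the mutant by escaping cleavage. However, the likeliest explanation for the increase with wild type is that binding protects Frey from degradation. SPPL2c's catalytic aspartates lie within the membrane, where a small membrane partner could occupy the active site without being cut. Replacing one with alanine could therefore weaken both binding and protection.

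Could the mutant bind normally anyway? Certainly, since inactive proteases often retain their substrates, and Frey might bind elsewhere. But that is unmeasured for this pair, and four dishes only just suffice with the full benefit of wild type. Even a partial loss would leave you short.

How far might the yield fall? Without protection, I would expect roughly the level of Frey expressed alone. Taking "severalfold" as fourfold for illustration, each dish would give a quarter of the wild-type yield, requiring 4 × 4 = 16 dishes. A fivefold effect would require 4 × 5 = 20.

What would I book? I would book twenty mutant dishes alongside the four for wild type, planning on roughly a quarter of the Frey per dish. I am unsure whether protection will actually be lost, but fairly confident that this covers its loss if your enhancement is no more than fivefold. As one precaution, I would blot Frey from a small side-by-side transfection beforehand and release the extra dishes if the mutant holds up.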